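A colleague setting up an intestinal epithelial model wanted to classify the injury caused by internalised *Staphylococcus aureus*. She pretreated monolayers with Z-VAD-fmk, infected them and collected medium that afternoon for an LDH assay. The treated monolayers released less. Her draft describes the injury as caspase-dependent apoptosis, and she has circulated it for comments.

Most reviewers would first request colony counts and an E-64d control for host cathepsins and calpains. Neither settles this case. Z-VAD-fmk also inhibits staphopain A, the bacterium's own cysteine protease, which promotes death resembling apoptosis. E-64 inhibits that enzyme more strongly still, making rescue by E-64d ambiguous. Early counts remain normal even when the enzyme is absent.

She should repeat the drug and vehicle comparison using wild-type, staphopain A-deficient and complemented bacteria, collecting medium until the mutant causes measurable lysis. After subtracting matched uninfected values, she can express protection as 1 − (drug LDH / vehicle LDH). Rescue of mutant infections would reveal another target. No rescue would leave both direct inhibition and downstream caspases open, so she also needs caspase knockouts and imaging of when activation occurs.

Her interpretation may prove right, as the evidence for cross-inhibition comes from purified protein. For now, the draft should read: "Z-VAD-fmk reduced LDH release, but because it inhibits both caspases and staphopain A, caspase dependence remains unestablished."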